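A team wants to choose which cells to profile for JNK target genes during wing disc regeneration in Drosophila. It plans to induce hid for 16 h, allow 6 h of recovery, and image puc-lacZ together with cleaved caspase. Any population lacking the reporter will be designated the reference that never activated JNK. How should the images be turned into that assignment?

Each image records the reporter present at fixation, after a particular exposure and recovery. With 6 h of recovery, a 16 h pulse labels mainly survivors, whereas a 6 h pulse labels dying cells too. Without recovery, the short pulse induces little. It follows that a dim population cannot be equated with one that never responds, and that the check needs both brief exposure and recovery. Therefore, add discs given 6 h of each and compare the caspase-positive cells. If the patterns differ, run a time course before naming any reference population.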